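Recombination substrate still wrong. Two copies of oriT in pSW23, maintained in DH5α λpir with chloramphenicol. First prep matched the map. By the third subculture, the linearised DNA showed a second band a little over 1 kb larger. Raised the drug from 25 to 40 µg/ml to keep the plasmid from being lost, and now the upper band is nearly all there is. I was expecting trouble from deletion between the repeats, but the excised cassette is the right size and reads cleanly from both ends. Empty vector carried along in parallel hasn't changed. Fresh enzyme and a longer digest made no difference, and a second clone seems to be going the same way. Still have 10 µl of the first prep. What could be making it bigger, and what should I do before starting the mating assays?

Most likely IS10, a 1.3 kb insertion sequence that DH5α strains can carry, has hopped in between the cat promoter and coding sequence. Its outward-facing promoters probably boost resistance in cells struggling with a construct such as your paired oriTs. Even 25 µg/ml chloramphenicol can select this form and 40 favours it further, so restart from the first prep at about 10 µg/ml.

To confirm, send the late prep for whole-plasmid sequencing and search the extra DNA against ISfinder. What it is and where it sits should separate the possibilities:

- IS10 about 50 bp before the cat start codon, flanked by a 9 bp duplication, is what I'd expect.
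- Less likely, an element such as IS5 or IS2 near the R6K origin or beside the cassette may alter copy number or relieve a burden. Minimise growth and avoid high-copy pir-116 hosts.
- A duplication is much less likely in a recA host with an unchanged cassette, but would also mean restarting from a verified clone.

For an answer today, compare the late prep and empty vector by backbone digest or PCR across the cat promoter, looking for an extra 1.3 kb.

Don't use the current cultures for matings, since altered resistance or copy number could distort your frequencies. I'd recover the plasmid this way:

- Transform 1 µl of the first prep into fresh DH5α λpir and another 1 µl directly into your donor, then freeze the rest.
- Use about 10 µg/ml chloramphenicol in both plates and broth, at 30 °C. Raise it only as far as needed to stop untransformed cells.
- Pick six colonies, including small ones, because the largest may already be mutants.
- Grow each once, and freeze stocks from the same culture you prep. Digest them all and sequence two completely, since cassette reads miss this change.

Start every mating from frozen stock without serial subculture, and digest plasmid from the donor culture you actually used. Also keep transconjugant selection mild, as a single integrated cat copy gives less resistance. Check integrants with the same PCR, since many can carry IS10 even at 10 µg/ml.

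If the insertion returns, move the cassette to an R6K vector with another marker, or maintain it in an IS-free pir host.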